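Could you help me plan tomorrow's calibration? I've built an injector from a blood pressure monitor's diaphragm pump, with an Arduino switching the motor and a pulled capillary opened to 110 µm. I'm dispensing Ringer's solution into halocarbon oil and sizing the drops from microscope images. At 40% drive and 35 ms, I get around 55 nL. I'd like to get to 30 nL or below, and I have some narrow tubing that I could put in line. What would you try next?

Each of your drops comes at the end of a short chain of events. The motor starts, pressure builds in the tubing, and liquid finally moves once that pressure beats the capillary threshold, which is twice the interfacial tension divided by the meniscus radius. At 40% drive, the wait is probably long and variable. Short pulses then misfire, while dependable ones deliver too much. Driving the pump harder should make the wait brief and consistent, and may roughly halve your minimum.

Here is what I would do.

1. Go to 100% drive and 10 ms. This is the change that matters most.
2. Leave the narrow tubing out for now. A Poiseuille estimate may say you need it, but such a short pulse is unlikely to reach steady pressure.
3. Image at least five drops next to a micrometer and compute V = πd³/6 for each. You are aiming for a diameter of about 385 µm or less. Note any empty shots.
4. Stay at full drive and take off 1–2 ms per round. When you get blanks or a sudden spread in size, go back one round.
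5. Work upward from 10 ms as well, so you know where stability ends.
6. Fit volume against pulse length between those limits, without forcing the line through zero.
7. Make a new batch at your chosen setting. A standard deviation around 15% of the mean is realistic.

Ease off the drive only if you see a jet, or if you later want bigger doses with easier timing and better linearity. Redo the curve after changing the drive, capillary or solution, and expect thicker liquids to raise the minimum.

Your target looks plausible, although this advice has been checked on very little hardware and the explanation is an inference. If you move on to tissue, sweep pressure and duration again.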